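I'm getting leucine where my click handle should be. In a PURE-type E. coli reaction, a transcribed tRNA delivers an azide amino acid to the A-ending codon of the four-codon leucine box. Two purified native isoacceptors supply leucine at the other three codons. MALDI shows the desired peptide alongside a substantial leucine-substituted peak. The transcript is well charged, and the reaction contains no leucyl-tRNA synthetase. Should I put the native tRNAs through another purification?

Even perfectly pure native tRNAs can do this. They can outcompete an unmodified transcript on its own codon despite mispairing, so replace both with transcripts.

Also switch to hyperaccurate S12 ribosomes, since transcripts can misread on ordinary ones. You need both changes: the mutant ribosomes block G:A at the third position (anticodon base first), but the C:A route open to one of your native tRNAs survives.

To test the new set, load each member with its own leucine isotopologue. Derivatize a sample of the pool, digest it with nuclease P1 and verify equal charged amounts by mass spectrometry. Run a reporter for each codon at 37 °C for 30 minutes, using about 5 µM of each tRNA and no free leucine or its synthetase. Correct for natural isotope overlap where peptides lie within four daltons. A tRNA's share is its corrected signal over the total for all competitors.

Once the intended readers dominate, bring back the azide at 10–15 µM per tRNA. If its carrier loses ground, increase that one toward 30 µM.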